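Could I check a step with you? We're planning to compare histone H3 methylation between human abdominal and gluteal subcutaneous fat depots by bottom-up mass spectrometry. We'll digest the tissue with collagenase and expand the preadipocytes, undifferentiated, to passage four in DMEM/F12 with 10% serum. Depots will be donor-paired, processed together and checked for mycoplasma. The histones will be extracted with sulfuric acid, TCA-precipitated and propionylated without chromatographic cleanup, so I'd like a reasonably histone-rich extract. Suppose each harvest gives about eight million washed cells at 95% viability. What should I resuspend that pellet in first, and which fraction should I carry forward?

The tissue of origin makes lipid the natural worry, since fat can trap material and spoil a precipitation. However, mature adipocytes float away after collagenase digestion, and undifferentiated cells at passage four carry little stored lipid. Your pellet should behave much like fibroblasts, so it needs no delipidation. Passaging and washing will also have removed the collagenase and most serum protein.

What matters more is their ample cytoplasm. Putting whole cells straight into acid would extract ribosomal and other basic proteins along with the histones, and TCA would bring them all down together. Without chromatography, isolating nuclei is your main chance to remove them. Discarding the cytosol loses a small pool of newly made histone, but at 95% viability nearly all the H3 should remain in chromatin, with its methyl marks stable through the acid steps.

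Quantity is unlikely to argue against that enrichment. A diploid cell holds roughly six picograms of histone, so eight million contain around fifty micrograms, leaving enough for propionylation and several injections after ordinary losses. Buffer carryover is similarly manageable. Detergent could trouble the mass spectrometer and Tris could consume propionylation reagent, but a mechanical lysis in HEPES introduces neither.

I would resuspend the pellet first in about 1 mL of ice-cold hypotonic buffer, such as 10 mM HEPES at pH 7.9, 10 mM KCl and 1.5 mM MgCl₂, with DTT and protease inhibitors. Let the cells swell for thirty minutes, Dounce them, and spin cold at about 1,000 g for ten minutes. Discard the supernatant and carry the nuclear pellet forward into about 400 µL of 0.2 M sulfuric acid for two to four hours in the cold. After spinning at 16,000 g, keep the acid supernatant, which now contains the histones, for TCA precipitation and the usual acetone washes. This standard preparation is very likely to give you a sufficiently histone-rich extract from both depots.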